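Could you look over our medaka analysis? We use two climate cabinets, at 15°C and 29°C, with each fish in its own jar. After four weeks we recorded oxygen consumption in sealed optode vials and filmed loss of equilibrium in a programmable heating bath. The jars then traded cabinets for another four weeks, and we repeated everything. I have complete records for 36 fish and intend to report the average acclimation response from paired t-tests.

Split the records by starting cabinet before you pair anything. Whatever the instrument, a fish that has been kept and heat-tested warm may still tolerate roughly 1°C more, and consume less oxygen, a month into the cold. The reverse move appears to leave no comparable trace. Trading cabinets therefore cancels nothing: your pooled mean would keep half the error, understating the tolerance response and overstating the metabolic one.

1. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, using log oxygen consumption. Leave out testing round, which duplicates the interaction.
2. Estimate the difference between starting groups at 15°C and separately at 29°C, with confidence intervals.
3. If they differ only at 15°C, report the temperature effect from the first round, comparing fish across cabinets.
4. Next time, start everyone cool, or allow six to eight weeks after the move down.

This pattern is known from one killifish species, so step 2 is your check that it applies to medaka. Jars that never change temperature would help exclude simple drift over time.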